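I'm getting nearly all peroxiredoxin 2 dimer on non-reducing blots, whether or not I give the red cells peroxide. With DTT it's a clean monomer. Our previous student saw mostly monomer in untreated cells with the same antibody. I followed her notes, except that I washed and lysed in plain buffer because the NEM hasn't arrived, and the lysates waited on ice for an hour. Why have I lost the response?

The missing NEM is almost certainly the cause. Reduced Prx2 reacts so quickly with traces of peroxide that it dimerizes during lysis, even on ice, so your untreated cells look oxidized too. The clean DTT monomer fits this.

Once the NEM arrives, incubate the intact cells after treatment in fresh 100 mM NEM in PBS for 15 minutes at room temperature, and include it in the lysis buffer. Run untreated and peroxide-treated cells with and without NEM. The blocked, untreated sample should be mostly monomer again.

If you can't wait, borrow NEM or MMTS, since iodoacetamide blocks Prx2 poorly. Catalase at about 10 micrograms per mL in the washes after treatment also helps. Start with fresh cells, because blocking won't rescue the existing lysates.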